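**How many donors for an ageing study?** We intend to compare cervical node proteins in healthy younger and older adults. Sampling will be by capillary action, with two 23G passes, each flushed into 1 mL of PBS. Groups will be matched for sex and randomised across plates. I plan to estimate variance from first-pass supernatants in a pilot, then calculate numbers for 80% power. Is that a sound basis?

**Best answer:** Your variance will include the luck of getting a few microlitres into a needle. Once a tiny, uncontrolled amount is made up to a fixed volume, differences in collection read as differences in concentration, and weak signals drop out. A power calculation treats all of this as variation among subjects.

First passes from these nodes tend to be both lower in protein and more variable than second passes. You would probably recruit more people than necessary, and still miss proteins that fall below detection. The first puncture might make fluid available to the next, though this hasn't been tested. The data are too sparse to supply a correction factor.

Base the calculation on the first flush of the second pass, and use that same tube in the main study. Take a fresh needle into the same node, flush with 1 mL of ice-cold PBS, spin at 400 g for five minutes, and freeze the supernatant alone at −80°C. Assay both passes in the pilot if you can, to check the advantage in each age group. Keep red samples in, and judge carryover against finger-prick blood flushed from an identical needle.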